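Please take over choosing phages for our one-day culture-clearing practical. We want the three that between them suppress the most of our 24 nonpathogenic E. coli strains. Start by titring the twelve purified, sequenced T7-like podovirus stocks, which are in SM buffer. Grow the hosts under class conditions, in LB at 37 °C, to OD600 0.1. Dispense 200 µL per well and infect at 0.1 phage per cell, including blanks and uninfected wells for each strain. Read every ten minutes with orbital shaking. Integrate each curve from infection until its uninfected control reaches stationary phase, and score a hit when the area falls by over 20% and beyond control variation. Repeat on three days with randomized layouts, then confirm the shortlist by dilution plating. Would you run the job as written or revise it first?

This screen is a race between phage multiplication and the hosts reaching stationary phase, when many T7-like phages grow poorly. At OD600 0.1, each well holds roughly ten million cells and will receive about a million phage. With a cycle of around twenty minutes and a burst near a hundred, a well-matched phage should outnumber the cells after one round and clear the well in one to two hours. Uninfected cultures need several hours to level off, so productive infections have time to reduce the area by far more than 20%. A very slowly adsorbing phage might be missed, but it would also disappoint in class.

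Resistant mutants could erode the signal. At a rough frequency of one per million to one per hundred thousand, each well starts with ten to a hundred. They need about seventeen to twenty doublings, or some seven to ten hours, just to restore the starting density. Ending the integration when each control reaches stationary phase should exclude most of that regrowth, and approximates the period students will watch.

False hits from the inoculum also seem unlikely. One phage per ten cells is far too few for lysis from without, and killing a tenth of the cells without producing progeny would delay growth by only about five minutes. Purified stocks at ordinary titres contribute little buffer or bacteriocin, and T7-like phages generally need no added calcium or magnesium in LB. Aeration and evaporation affect the matched controls too, while dilution plating will confirm productive infection.

Related phages may share receptors and leave some strains uncovered, but the full matrix will show that. There are only 220 possible trios, so I can compare their combined coverage directly, with the curves showing how completely each culture clears.

I would run the job as written. I am fairly confident that the risk of choosing a misleading trio is low, because the screen measures suppression under the conditions and timescale of your practical.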